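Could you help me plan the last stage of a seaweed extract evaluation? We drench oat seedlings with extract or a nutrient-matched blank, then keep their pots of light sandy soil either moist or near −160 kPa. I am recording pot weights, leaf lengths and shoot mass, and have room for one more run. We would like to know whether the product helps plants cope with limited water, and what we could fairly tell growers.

First establish which stress your oats experience. Moderate drying can take even uncompacted loamy sand from roughly 0.3 to 1 MPa penetration resistance, and wheat makes shorter leaves and fewer tillers at 0.75 MPa without any water shortage. A product that eased the response to hard soil could therefore pass your test. This reasoning comes from limited evidence in young wheat, so check it in oats.

Start by calibrating resistance, measured with a 2 mm, 30° cone, and matric potential against soil water content. Your weighings will then track both. At harvest, look for thickened roots in dry pots at equal nitrate, a sign of impedance.

Devote the remaining run to sand columns standing in nutrient solution, with the water table 30 cm beneath the surface. Test extract and blank under both a 17 kg load on a 14 cm disc and a foam dummy. Calculate stressed-to-control growth ratios. If the extract improves them similarly in columns and pots, relief from impedance is plausible. Until then, describe any benefit as better early growth in moderately drying soil.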